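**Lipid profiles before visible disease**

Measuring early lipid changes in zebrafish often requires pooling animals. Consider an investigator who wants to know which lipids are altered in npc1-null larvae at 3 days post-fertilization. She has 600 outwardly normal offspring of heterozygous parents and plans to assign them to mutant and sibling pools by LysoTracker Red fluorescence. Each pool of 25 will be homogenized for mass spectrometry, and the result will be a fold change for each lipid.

Leave the stained larvae in dye-free egg water for about two hours before assigning any to a pool. Mutants are only marginally brighter when staining ends, but their olfactory placodes stay fluorescent as those of siblings fade. Immediate sorting mixes the genotypes and shrinks real differences. If half of a supposed mutant pool consists of siblings, a true threefold increase appears as twofold at best. Homogenization makes that error permanent.

In practice, stain with 1 µM dye for one hour, rinse three times, and begin the wait at 28.5°C, keeping the larvae dark throughout. Once wild types treated in parallel have dimmed, pool the larvae with strongly fluorescent placodes as mutants. They should make up about a quarter of the total. The dim group includes both heterozygotes and wild types, and may contain missed mutants.

Evidence for this sort is limited, particularly on how many mutants it misses. Before committing samples to extraction, genotype bright and dim larvae from a pilot batch to establish what each pool will contain.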